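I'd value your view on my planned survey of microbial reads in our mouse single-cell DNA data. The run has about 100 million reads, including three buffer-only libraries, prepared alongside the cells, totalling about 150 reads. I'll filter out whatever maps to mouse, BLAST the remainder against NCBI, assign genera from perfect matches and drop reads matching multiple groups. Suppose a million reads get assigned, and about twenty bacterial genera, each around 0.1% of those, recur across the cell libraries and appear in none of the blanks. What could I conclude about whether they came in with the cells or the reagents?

I don't think you could tell which source they came from, because those blanks are too shallow for absence to mean much. Let me work through the numbers. Each genus has about 1,000 reads out of 100 million, or one in 100,000. At that rate, 150 blank reads would contain about 0.0015 reads from it. Even if every blank read were an assignable microbial read, a genus at 0.1% would give only 0.15 reads, so you would miss it about 86% of the time.

Could the tiny yield itself mean that the reagents are clean? Not reliably, since libraries with almost no input often fail, while mouse DNA can carry trace contaminants through the preparation. Recurrence across cells doesn't settle it either, as a shared reagent would do exactly that.

I'd report the genera as detected, with their origin unresolved. Then I'd prepare controls with clean carrier DNA and the same reagent lots, plus some cell-free suspension fluid, aiming for tens of thousands of assigned microbial reads or a total depth comparable to the cell libraries.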